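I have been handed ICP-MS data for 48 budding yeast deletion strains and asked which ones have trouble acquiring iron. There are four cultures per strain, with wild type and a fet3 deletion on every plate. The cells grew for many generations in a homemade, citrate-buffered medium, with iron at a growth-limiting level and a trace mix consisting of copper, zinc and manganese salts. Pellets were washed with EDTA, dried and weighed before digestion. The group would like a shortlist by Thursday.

Ranking the strains by iron per unit dry weight is the natural first move. Is there any reason to distrust it here?

I would worry if these cells had grown in nutrient-sufficient synthetic medium. There, an uptake mutant can keep its iron looking normal and show only raised molybdenum. That profile rests on a single screen, but it would be enough to make me select for high Mo alongside low Fe or Cu.

These cultures, though, were limited by iron. With so little available, cells depend on high-affinity uptake, and there is no generous supply to cover for a defect. The trace mix also supplies no molybdate, so I have no Mo signal to look for. The ordinary ranking suits this job.

I'll normalize iron for dry weight and plate, subtract the wild-type median, and divide by the robust standard deviation. I'll start with strains below about −3.5 and check that fet3 falls among them. Poor growers get a note too, since iron sets the yield here. Then I'll send the list and suggest confirming it by adding iron back.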